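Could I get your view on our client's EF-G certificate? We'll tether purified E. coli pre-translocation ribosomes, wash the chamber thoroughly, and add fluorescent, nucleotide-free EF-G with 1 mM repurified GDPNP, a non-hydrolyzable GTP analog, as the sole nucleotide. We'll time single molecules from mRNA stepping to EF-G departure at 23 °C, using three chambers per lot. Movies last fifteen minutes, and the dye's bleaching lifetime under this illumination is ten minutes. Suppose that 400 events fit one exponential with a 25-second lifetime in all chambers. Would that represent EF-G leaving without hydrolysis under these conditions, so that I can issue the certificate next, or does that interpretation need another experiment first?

We are leaning hardest on the idea that the molecules we time really hold GDPNP and leave with it intact. The best case against that is a little GTP in the chamber, because EF-G using GTP translocates efficiently and could contribute far more than its share of events. But we have purified and washed the ribosomes, supplied nucleotide-free factor and repurified the analog, which addresses each plausible source. GTP-driven departure should also take around a second or less, so it would appear as a fast population and would hardly explain a uniform 25-second dwell.

Could the ribosome make EF-G cleave GDPNP itself? Some enzymes do attack imido analogs slowly, and a single exponential cannot tell us whether its limiting step is chemical. Still, cleavage would have to occur at about 0.04 per second at 23 °C, which is very fast for this resistant linkage, and we have no specific reason to expect that of EF-G. A noncovalently bound factor needs no chemistry to escape eventually. Slow release is just what we would expect when the analog holds it in its tightly binding state.

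We should also ask whether disappearance means departure. Bleaching contributes one loss per 600 seconds against the observed one per 25, or about 4% of events. Correcting for it gives about 26 seconds, a shift within the roughly 5% statistical uncertainty from 400 events. Fifteen-minute movies leave little room for truncation to matter. Starting the clock at mRNA stepping selects productive complexes, which excludes casual surface sticking, and agreement among chambers argues against a local fault.

We can go ahead and issue the certificate on that result, reporting an observed post-translocation lifetime of 25 seconds with GDPNP at 23 °C. We can be reasonably confident that it represents EF-G leaving without hydrolysis under these conditions, and no further experiment is needed first.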